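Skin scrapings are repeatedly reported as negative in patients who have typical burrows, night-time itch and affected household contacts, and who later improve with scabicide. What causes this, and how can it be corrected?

These are almost certainly false negatives, most often because the scrape missed the mite. Ordinary scabies involves only about 10 to 15 mites, and much of the rash is an immune reaction. The causes, likeliest first, are these:

- The wrong spot is sampled. Choose four to six unscratched burrows on finger webs, wrists or feet before treatment. Aim for the leading end, where dermoscopy shows a dark triangle, or reveal the track by applying ink and wiping with alcohol.
- The scrape is too shallow or the material is lost. Put mineral oil on a number 15 blade and remove the burrow roof, until there is just pinpoint bleeding.
- The reader overlooks the evidence or dismisses it as debris. Blades cut mites apart and hatching breaks shells, so there may be no intact mite or egg. Scan the entire coverslip at 100x with reduced light, looking also for pellet piles, loose legs, mouthparts, spiny body pieces and V-shaped or boat-shaped shells. Train with reference images, record mite fragments and eggshell fragments separately, and get a second reading of doubtful scraps.
- The preparation hides the evidence. KOH can dissolve faecal pellets and crystallises as it dries, so use oil, reserving KOH for thick crusts.

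To find the weak step, have an experienced person reread some negative slides, including for fragments, and rescrape the same patients under dermoscopy. Positives on rereading point to microscopy, whereas positives only on rescraping point to collection.

If scrapings remain negative, lift a mite out with a needle or accept its dermoscopic identification. Typical burrows are enough for a clinical diagnosis, so treat the patient and household together regardless.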